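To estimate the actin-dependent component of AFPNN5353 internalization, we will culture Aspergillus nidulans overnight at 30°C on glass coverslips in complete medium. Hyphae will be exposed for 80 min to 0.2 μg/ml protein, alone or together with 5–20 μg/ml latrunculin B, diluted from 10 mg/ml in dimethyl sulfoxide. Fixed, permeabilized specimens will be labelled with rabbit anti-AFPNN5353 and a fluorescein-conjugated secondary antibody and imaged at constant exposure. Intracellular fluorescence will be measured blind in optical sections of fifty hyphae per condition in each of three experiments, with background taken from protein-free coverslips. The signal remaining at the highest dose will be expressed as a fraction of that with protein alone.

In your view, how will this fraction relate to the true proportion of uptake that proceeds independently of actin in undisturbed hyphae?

What I am really measuring is antibody-accessible protein retained inside a hyphal outline after 80 minutes. Protein-free coverslips account for autofluorescence and nonspecific antibody binding, and fixation and permeabilization remove the pH gradients that would otherwise dim fluorescein in vacuoles.

I first wonder about the solvent, since the protein-only sample lacks it. The top dose is a 500-fold dilution, giving 0.2% dimethyl sulfoxide. Appreciable effects on fungal growth and membranes generally need concentrations around a percent or more. A matched vehicle is easy to include, but I would not expect it to change the fraction noticeably.

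Next I ask what I would see if there were no actin-independent uptake at all. Because drug and protein arrive together, some protein could enter before actin is disrupted. However, 20 μg/ml is about 50 μM latrunculin B, which should act within a few minutes. With reasonably sustained uptake, that leaves roughly 5% of the control signal. Entry would have to be concentrated in those first minutes for the error to be large. A plateau across the upper doses would support the block being complete.

Protein stranded at the surface could also give an apparent internal signal. Hyphae are roughly 2–3 μm wide, against a confocal section just under 1 μm thick, so central measurements in medial sections should exclude most of it. A rim bright enough to dominate would be obvious in the images.

I therefore expect the fraction to be a reasonable approximation of the true actin-independent proportion, probably slightly high because of early entry and surface blur. If uptake is mainly endocytic, the signal should fall close to background. I would not take a residual of a few percent as evidence of a second route, whereas a substantial, clearly internal plateau would support one.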